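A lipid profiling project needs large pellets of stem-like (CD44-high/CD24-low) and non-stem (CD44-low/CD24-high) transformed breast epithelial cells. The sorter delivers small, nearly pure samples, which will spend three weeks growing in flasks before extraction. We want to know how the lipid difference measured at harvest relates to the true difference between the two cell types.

Let their lipid levels be S and N. If a fraction f of the stem-like culture ends up non-stem, it reads (1 − f)S + fN, shrinking the difference to (1 − f)(S − N). We therefore need small f and a living comparator.

Adherent growth in serum-free mammosphere medium defeats both requirements: epithelial progeny appear within two weeks, and sorted non-stem cells die. Instead, grow both attached in DMEM:F12 with 10% serum, EGF, insulin and hydrocortisone, which can preserve them for about a month. Results vary between labs, so measure viability and CD44/CD24 at day 14 and harvest.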